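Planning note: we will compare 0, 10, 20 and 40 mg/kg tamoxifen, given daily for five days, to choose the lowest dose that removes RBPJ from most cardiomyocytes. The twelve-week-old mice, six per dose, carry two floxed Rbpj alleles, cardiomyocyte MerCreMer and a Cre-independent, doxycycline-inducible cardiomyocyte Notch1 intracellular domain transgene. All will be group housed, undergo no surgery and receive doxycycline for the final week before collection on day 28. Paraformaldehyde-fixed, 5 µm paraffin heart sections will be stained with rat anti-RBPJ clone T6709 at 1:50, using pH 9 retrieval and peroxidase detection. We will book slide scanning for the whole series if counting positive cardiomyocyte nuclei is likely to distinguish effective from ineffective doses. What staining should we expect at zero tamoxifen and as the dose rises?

Counting only works if undeleted cardiomyocytes stain, so let's start with the zero-tamoxifen hearts. RBPJ is broadly expressed and nuclear, but being present doesn't guarantee being detectable in paraffin sections. Although results differ between labs, there is a risk that T6709 staining depends on the protein's binding partners or chromatin association, and so could be weak in uninjured adult cardiomyocytes, where Notch activity is low. We would then be comparing blank with blank.

Our mice, though, won't be in that resting state. All receive doxycycline for the final week, inducing the Notch1 intracellular domain in cardiomyocytes. Because that transgene is Cre-independent, the zero-dose group gets it too. This largely removes the worry about low Notch activity, and it means tamoxifen won't be switching Notch on while deleting RBPJ. Retrieval at pH 9 and peroxidase detection should also favor a visible signal.

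Could leftover protein hide deletion? If dosing ends on day 5, we have 28 − 5 = 23 days for turnover, which should be ample and should also let transient tamoxifen and Cre effects settle. Could MerCreMer leak erase our baseline? Some recombination without tamoxifen is possible by twelve weeks, but it should affect only a minority of cells.

That leaves the counting itself. Most nuclei in the heart belong to other cell types that keep RBPJ, so mistaking them for cardiomyocyte nuclei could make deletion look incomplete. A 5 µm section also misses many myocyte nuclei, so a cell profile without one tells us nothing.

We should expect nuclear staining in most cardiomyocytes at zero tamoxifen, then a falling positive fraction as the dose rises, with a mosaic at partly effective doses and possibly a plateau between 20 and 40 mg/kg. Any non-myocyte staining should persist. We can be reasonably confident of that contrast, though less sure which dose will first suffice. Let's book the scanning and score only visible, counterstained nuclei lying clearly within cardiomyocytes.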